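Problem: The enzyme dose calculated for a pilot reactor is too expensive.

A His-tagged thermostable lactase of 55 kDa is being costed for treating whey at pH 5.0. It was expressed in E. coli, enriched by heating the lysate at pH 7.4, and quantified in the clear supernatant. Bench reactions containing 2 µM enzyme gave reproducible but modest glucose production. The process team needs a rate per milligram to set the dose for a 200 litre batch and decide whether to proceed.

The usual approach is to divide the rate by the enzyme added and scale up, which assumes that all of it stayed in solution. Heat-enriched enzyme can be fully soluble at neutral pH yet mostly precipitate at an acidic working pH. If half drops out and stops working, the calculated dose roughly doubles. Neither replicates nor a protein assay on the neutral stock will expose this.

Diagnosis: Hold an aliquot in assay buffer at the final pH, concentration and temperature for the whole reaction time. Leave out the whey, whose proteins would complicate the gel. Centrifuge, run equivalent portions of supernatant and pellet on SDS-PAGE, and verify lactose turnover. Much enzyme in the pellet means the rate should not be used for costing.

Remedy: Measure the rate again with unheated, affinity-purified enzyme.

1. Size the preparation using mg = µM × mL × kDa / 1000. For 20 mL of bench reactions, this is 2.2 mg before losses.
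2. Incubate new cells in 0.1 M Tris pH 8.0, 1 mg/mL lysozyme and 0.1 mM PMSF at 37 °C for one hour, and spin out the debris.
3. Capture the enzyme on a small bed of nickel or cobalt resin and wash at neutral pH.
4. Elute at pH 7.4, as acid elution may recover less. A small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA suits metal-independent enzymes, although it carries stripped metal. Many lactases need metal ions, so if in doubt use about 240 mM imidazole and desalt.
5. Lower the pH only during reaction assembly, and check it afterwards because the eluate contributes buffering.
6. Repeat the diagnostic test, then measure the rate and recalculate the dose for enzyme prepared this way.

Limits: This failure is documented only qualitatively, for one reductase. If heated lactase passes the test, keep the cheaper preparation and look for another cause.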